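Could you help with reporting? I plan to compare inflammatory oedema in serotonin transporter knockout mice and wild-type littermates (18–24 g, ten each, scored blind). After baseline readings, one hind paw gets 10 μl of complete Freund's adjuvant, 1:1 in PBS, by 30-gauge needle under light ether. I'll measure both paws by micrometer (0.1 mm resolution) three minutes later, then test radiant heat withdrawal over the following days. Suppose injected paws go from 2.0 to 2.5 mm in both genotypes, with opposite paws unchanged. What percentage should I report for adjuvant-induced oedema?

A micrometer measures everything between its jaws, including the liquid just injected. Freund's adjuvant produces inflammatory swelling over hours, usually pronounced by about 24 hours, whereas at three minutes the oily injection is still sitting in the paw. Ten microlitres is 10 mm³, which spread over roughly 20 to 30 mm² adds about 0.3 to 0.5 mm. That could account for essentially your whole increase, with perhaps a little early leakage from the needle wound.

You therefore have no percentage to report for adjuvant-induced oedema. The arithmetic gives 25%, but it should be labelled as the immediate increase in thickness after injection. Matching values suggest that the genotypes received similar volumes and say nothing about whether their inflammatory responses differ.

The unchanged opposite paws argue against a general effect of ether, but they received no liquid and cannot control for volume. Heat testing comes later, so it cannot have affected this reading.

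Measure thickness again at about 6, 24, 48 and 72 hours, before any heat testing that day, and include mice of each genotype given 10 µl of PBS under the same anaesthesia. At each time, calculate the percentage change from baseline and subtract the mean change in the matching PBS group. Compare that time course between genotypes, bearing in mind that a little of the thickness in both will be retained oil.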